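Caliper measurements are meant to track how much cancer survives a treatment. In tumour-bearing mice fed fish oil, however, a drug acting on fat metabolism can thin out the cancer cells while the lump keeps its dimensions, probably because liquid and dead tissue make up the volume.

Surface sulfur is likewise meant to track how much thiol has been grafted to an ultrathin chitosan layer on gold. With concentrated reagent, much of it is attached to the metal instead, and a damaged coating scores best. Both readings are sums mistaken for one of their terms.

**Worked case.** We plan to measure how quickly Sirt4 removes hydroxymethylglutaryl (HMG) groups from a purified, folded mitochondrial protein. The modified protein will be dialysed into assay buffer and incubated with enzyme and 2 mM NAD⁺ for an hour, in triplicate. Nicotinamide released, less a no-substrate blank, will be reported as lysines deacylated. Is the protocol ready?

Here too a sum is reported as a single term, so every other term becomes an overestimate. Nicotinamide takes the place of volume or sulfur, and any NAD⁺ hydrolysis takes that of dead tissue or metal-bound thiol. The protein could seem extensively deacylated while keeping most of its groups.

There is specific reason for suspicion. HMG peptide stimulates Sirt4 to hydrolyse NAD⁺ without deacylation, which a substrate-free blank misses. Only about 40% of the nicotinamide then represents product, although acetyl peptide gives about 1:1. That figure comes from one peptide and cannot simply be applied to a folded protein, however good a substrate it is.

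Add a calibration before running the protocol. Over the same interval, measure nicotinamide and quantify HMG groups removed by LC-MS against standards. Divide groups removed by blank-corrected nicotinamide, and include an acetyl peptide control, which should give nearly 1. If the protein's ratio is stable across times and concentrations, multiply later readings by it. Otherwise, measure deacylation directly throughout.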